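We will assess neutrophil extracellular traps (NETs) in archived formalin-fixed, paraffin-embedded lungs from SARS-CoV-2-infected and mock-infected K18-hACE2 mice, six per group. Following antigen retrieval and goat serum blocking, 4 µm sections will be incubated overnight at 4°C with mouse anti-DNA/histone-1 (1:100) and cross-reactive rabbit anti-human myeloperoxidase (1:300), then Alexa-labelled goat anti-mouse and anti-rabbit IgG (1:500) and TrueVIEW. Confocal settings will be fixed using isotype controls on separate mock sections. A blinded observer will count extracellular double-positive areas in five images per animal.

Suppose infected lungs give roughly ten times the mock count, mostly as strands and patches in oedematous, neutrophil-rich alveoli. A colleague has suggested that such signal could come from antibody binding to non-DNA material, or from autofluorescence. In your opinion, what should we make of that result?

The tenfold difference cannot yet be read as an increase in NETs. Your colleague is right to suspect non-DNA binding, and the likeliest source is the goat anti-mouse secondary binding the animals' own IgG.

Oedema fluid is rich in plasma immunoglobulin, which is fixed in place and commonly remains detectable after antigen retrieval. Goat serum does not block this specific recognition. Flooded alveoli should therefore stain in the DNA/histone channel even without the primary antibody, and IgG trapped in fibrin can form convincing strands and patches. The same alveoli contain myeloperoxidase released by degranulating and dying neutrophils, so double-positive extracellular areas can appear without any chromatin.

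This artefact would fall mainly on the infected group and could produce a difference as large as the one you describe. Mock lungs have little alveolar exudate, so isotype controls on those sections will miss it, and blinding cannot correct it. Autofluorescence is a smaller concern because TrueVIEW reduces much of the signal from red cells, collagen and fixation, but the quencher does nothing about a bound secondary antibody.

First, stain adjacent infected sections with the mouse primary omitted, and with an isotype control in its place, using the same imaging settings. Include an unstained infected section to check residual autofluorescence. If the strands persist with secondary alone, the original counts are unusable.

For the definitive count, use a directly labelled DNA/histone antibody or a mouse-on-mouse detection system verified on infected tissue. Better still, pair rabbit anti-citrullinated histone H3 with goat anti-myeloperoxidase, using cross-adsorbed donkey secondaries and donkey serum. Add a DNA dye and require the scored structures to contain DNA. NETs may well be increased in these lungs, but their abundance needs to come from that repeat staining.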